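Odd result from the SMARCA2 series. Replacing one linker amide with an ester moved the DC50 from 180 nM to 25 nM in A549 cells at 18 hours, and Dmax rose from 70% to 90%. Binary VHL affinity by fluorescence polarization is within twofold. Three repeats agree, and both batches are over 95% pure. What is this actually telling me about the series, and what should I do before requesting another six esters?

My best bet is that permeability is limiting your series. Swapping an amide for an ester removes a hydrogen bond donor and can improve cell entry without changing VHL binding. The other serious possibility is a better ternary complex, since the swap also changes linker conformation, and binary affinity wouldn't reveal that.

Test the matched pair before ordering more. The quickest check is your fluorescence polarization assay with and without saturating SMARCA2 bromodomain, where a larger affinity gain for the ester indicates better cooperativity. Check binary SMARCA2 binding too. Then compare NanoBRET VHL engagement in intact and permeabilized cells, where a smaller gap for the ester supports better entry. Cellular LC-MS is a reasonable substitute, although it also counts membrane-bound compound.

Also measure stability in complete medium over 18 hours and in plasma over two hours. Mouse plasma is particularly hard on esters, so a cellular winner could still fail in vivo.

If permeability explains it, request two esters plus N-methyl amide, ether and other donor-free linkers, which may keep the gain with better stability. If cooperativity explains it, vary rigidity and length around that position instead. I'd order all six esters only if this one proves stable enough for your purpose. Blot SMARCA4 in a line that expresses it as well, because A549 lacks it and will hide any selectivity change.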